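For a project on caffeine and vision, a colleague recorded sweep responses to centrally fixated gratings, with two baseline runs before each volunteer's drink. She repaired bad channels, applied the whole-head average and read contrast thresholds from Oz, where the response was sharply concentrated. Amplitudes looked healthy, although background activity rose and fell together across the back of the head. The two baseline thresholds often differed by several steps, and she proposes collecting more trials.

Before recording more, she should re-reference to the mean of Oz, O1, O2, POz and Iz. Her present reference preserves amplitude but also preserves the shared posterior activity that obscures weak responses. The five-site reference works like a Laplacian, removing that activity at the cost of part of the focal signal. Keeping Oz in it only multiplies the result by 0.8. She should expect smaller voltages, quite possibly with higher z-scores and closer baseline thresholds. To confirm the gain, she should compare single-electrode z-scores and baseline ICC(3,1) under each reference.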